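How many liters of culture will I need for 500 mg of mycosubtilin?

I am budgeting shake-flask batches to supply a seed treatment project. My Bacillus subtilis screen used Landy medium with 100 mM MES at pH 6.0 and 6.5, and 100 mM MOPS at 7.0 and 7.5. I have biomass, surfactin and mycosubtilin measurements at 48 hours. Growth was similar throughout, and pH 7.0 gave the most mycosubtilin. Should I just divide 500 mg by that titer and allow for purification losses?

A flask titer reflects the buffer and harvest time as well as the pH. MES at 100 mM can cut mycosubtilin roughly sixfold relative to MOPS, so your screen may have hidden the best condition and inflated the volume you need.

Before budgeting, repeat it in triplicate with 100 mM MOPS alone (20.9 g/L free acid), including pH 6.5 and an unbuffered control. Adjust the complete medium at growth temperature and filter-sterilize it. Accept the extra drift, which will be greatest from pH 6.0, since blending in MES could depress every flask. The suppression is not established for all strains, so keep a separate MES set at 6.5 to check yours.

Measure pH, biomass and both products every 12 hours for at least 72 hours, continuing while titers rise. Mycosubtilin can decline in stationary phase, while surfactin can climb after 48 hours and change what you must purify.

Choose pH and harvest time together. The volume in liters is then 500 ÷ (harvest titer in mg/L × fraction recovered).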